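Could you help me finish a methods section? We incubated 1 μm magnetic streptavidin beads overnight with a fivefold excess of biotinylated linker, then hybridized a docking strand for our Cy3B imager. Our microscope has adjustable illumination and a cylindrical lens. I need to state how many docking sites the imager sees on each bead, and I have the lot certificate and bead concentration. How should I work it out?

Dividing certified capacity by bead number is customary, but it can overstate accessible sites a thousandfold with your coating. Expect hundreds, though evidence covers just one product. Measure yours by imaging whole beads with inclined illumination and your cylindrical lens, starting at 500 pM for 30 minutes. Merge consecutive localizations into binding events. Simulate event totals for different site numbers using your imager's origami kinetics, then invert that curve for each bead. Check roughly against events divided by k_on × concentration × time, and report the assumed on-rate.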